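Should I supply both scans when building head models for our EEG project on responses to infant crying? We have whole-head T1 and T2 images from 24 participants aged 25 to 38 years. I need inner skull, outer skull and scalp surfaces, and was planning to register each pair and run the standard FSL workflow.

Yes, give Betsurf both. The time to be wary is when extracting the outer scalp of newborns, where adding T2 can substantially enlarge errors and thresholding T1 is the better starting point. Your participants are adults, the population Betsurf was designed for, so that warning gives you no reason to discard an image. T2 also helps locate the inner skull, because bone and cerebrospinal fluid both look dark on T1. Register each T2 to its T1, run the workflow as planned, and inspect the three surfaces over the images as usual.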